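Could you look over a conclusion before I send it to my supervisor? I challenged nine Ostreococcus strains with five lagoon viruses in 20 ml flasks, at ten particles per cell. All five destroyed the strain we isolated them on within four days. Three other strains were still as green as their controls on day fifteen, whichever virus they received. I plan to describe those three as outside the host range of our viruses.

Spot all five viruses onto all nine strains embedded in 0.15% agarose, and score clearing at seven days. Set up fresh flasks in parallel, sharing lysates, starters, light and temperature. Your three survivors may clear on plates. With less susceptible hosts, flasks can miss something like half of the plate positives, although evidence is limited and your own fraction may differ. The isolation host offers no reassurance, because highly susceptible strains tend to lyse either way. Keep both assays, as the disagreement occasionally runs in reverse, and state host range separately for each.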